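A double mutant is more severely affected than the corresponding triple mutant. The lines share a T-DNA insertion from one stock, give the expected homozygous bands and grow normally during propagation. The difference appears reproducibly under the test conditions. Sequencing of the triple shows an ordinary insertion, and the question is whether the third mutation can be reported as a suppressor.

Examine the insertion locus in every compared line before claiming suppression. Plants in one homozygous stock can carry different rearrangements beside the same insertion, and separate crosses can fix different versions. Genotyping bands and routine growth may be identical, so the triple's sequence cannot clear the double.

Collect long reads from the seed generation tested and build one assembly per line. Across several hundred kilobases of each flank, calculate window depth divided by median genome depth, which exposes duplications too long for a read to span. Diploid values are roughly 1 for no duplication, 1.5 for a heterozygous one and 2 for a homozygous one. Locate and orient the junctions with split reads.

If a variant appears, screen individuals from the lines and parental stock by junction PCR, and check whether severity follows it under the test conditions. Remake the comparison with an independent allele of the shared gene, since changing only the other alleles can retain the rearrangement. How common this problem is remains unknown. Report the flanking structure of any unexamined line as undetermined.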